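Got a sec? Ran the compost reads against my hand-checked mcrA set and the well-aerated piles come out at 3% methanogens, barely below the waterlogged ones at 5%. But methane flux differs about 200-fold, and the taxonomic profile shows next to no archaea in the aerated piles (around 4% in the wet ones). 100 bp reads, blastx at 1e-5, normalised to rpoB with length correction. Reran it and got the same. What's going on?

That 3% is most likely a floor of false hits from your cutoff. An E-value of 1e-5 applies per read, so it nominally allows about ten chance hits per million reads, and true mcrA at 3% of cells would give only about that many. Even a perfect reference set has this problem, because unrelated reads have nothing better to match. Your wet piles are probably mostly real signal plus some background.

To check, count mcrB and mcrG too. The enzyme needs all three, so they should agree in length-corrected abundance, taxa and trend between piles. Also search 100 or so mcrA hits from each pile type against nr or UniRef. I'd expect the aerated hits to sit near the cutoff and prefer unrelated bacterial proteins, while real ones match McrA strongly along its length.

If so, keep your search as a first pass with low-complexity masking on, then retain only reads whose best hit in the broad database is the target subunit. Requiring about 70% identity over at least 28 amino acids is a reasonable start. Tune that on 100 bp reads simulated from methanogens and compost bacteria, which also gives you a detection limit, and filter rpoB to comparable sensitivity. False hits can survive tuning, so compare the three genes again. If they disagree, report each and provisionally favour the lower, taxonomically plausible values.

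If the hits hold up, check that your rpoB set covers both bacteria and archaea broadly, since a small denominator inflates everything. If it does, all three genes at similar depth from the same lineages would suggest real methanogens that your profiler missed, either inactive or with their methane being oxidised before it escapes.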